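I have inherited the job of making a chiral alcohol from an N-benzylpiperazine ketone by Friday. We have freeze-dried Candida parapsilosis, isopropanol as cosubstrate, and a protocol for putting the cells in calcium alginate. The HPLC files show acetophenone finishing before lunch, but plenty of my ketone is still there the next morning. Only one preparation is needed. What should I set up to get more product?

Conversion of a slow ketone depends partly on which ion gelled the beads, and acetophenone finishes too quickly to show it. Fresh zinc beads can go considerably further, even with amines like mine. I would instinctively avoid zinc as toxic, but its penalty comes with repeated reuse, which I don't need. I'll drip the slurry into chilled 2% w/v zinc chloride, cure for 12 hours and wash in Tris. Since the evidence is limited, I'll run matched calcium beads, compare conversion through 24 hours and check enantiomeric excess.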